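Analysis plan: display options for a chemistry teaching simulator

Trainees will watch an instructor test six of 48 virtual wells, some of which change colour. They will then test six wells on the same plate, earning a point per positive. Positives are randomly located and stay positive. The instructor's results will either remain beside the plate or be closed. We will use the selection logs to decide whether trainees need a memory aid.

We will classify trainees before interpreting mean scores. Closing the results may lead a minority to duplicate the instructor's wells, negatives included, despite understanding the scoring. Averaging would make that resemble forgetting.

Anyone duplicating the full set on at least half the plates with a demonstrated negative will count as a copier. We will compare their share between displays and describe the score gap with and without them. If it largely disappears, we will ask about their goals and test well and outcome recall separately before recommending a memory aid.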